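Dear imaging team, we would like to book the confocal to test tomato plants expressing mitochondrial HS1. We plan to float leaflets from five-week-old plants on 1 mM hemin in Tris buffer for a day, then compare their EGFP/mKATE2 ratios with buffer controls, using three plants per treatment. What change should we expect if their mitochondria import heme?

Thanks for the details. Before your treatment can test the mitochondria, it has to get through the outside of a leaf. Whenever a dose stalls at an outer covering, whatever lies beneath appears indifferent to it. An oily insecticide, for instance, can be fully dissolved yet seem harmless to citrus psyllids until a trace of surfactant is added, probably because that helps it spread over and cross their waxy surface.

If hemin stalls similarly, your ratio will stay flat, and you might conclude that mitochondria exclude heme they were never offered. In Nicotiana benthamiana discs, surfactant-free hemin can produce no detectable response, even in the cytosol, with poor uptake the likely reason. Findings elsewhere are mixed, and for tomato we can only suspect the same. Surfactant is an untested fix here.

To find out, please bring a cytosolic sensor line too, and add leaflets given 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) for 24 hours in darkness. This precursor should lower the ratio, while 125–500 µM gabaculine, which inhibits heme synthesis, should raise it. Plastid lines would also serve, but nuclear ones respond poorly. If ALA works and hemin doesn't, delivery is the likely problem. Interpret import only once hemin moves the cytosolic ratio against its vehicle control.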